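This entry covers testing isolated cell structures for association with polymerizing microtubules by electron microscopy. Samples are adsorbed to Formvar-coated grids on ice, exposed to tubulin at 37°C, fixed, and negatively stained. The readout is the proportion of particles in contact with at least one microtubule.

Block a second time, at 37°C, before adding tubulin.

1. Complete the cold serum and albumin blocks, then rinse. These alone can leave warm film sticky, creating accidental contacts.
2. Incubate on 10% goat serum with protease inhibitors (1:100) for 15 minutes at 37°C. Unlike plain buffer, serum can cover sites that warming may expose, while the inhibitors limit proteolysis.
3. Rinse briefly to reduce carryover.
4. Compare unblocked, cold-blocked, and twice-blocked blank grids, because the evidence is largely qualitative. Prolong step 2 unless the last are nearly free of microtubules.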